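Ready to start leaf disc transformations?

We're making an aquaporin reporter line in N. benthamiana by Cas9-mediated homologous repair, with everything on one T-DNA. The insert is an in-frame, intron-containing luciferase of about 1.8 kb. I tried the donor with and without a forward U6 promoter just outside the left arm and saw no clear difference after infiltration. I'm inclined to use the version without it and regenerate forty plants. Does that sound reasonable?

Best answer: You could easily finish with no knock-ins. Promoterless donors can be very inefficient, and you have tested only one of the two U6 layouts worth trying. Moving it beyond the right arm and turning it to read antisense to the insert can lift the signal severalfold, even when the left-end version is inert.

Clone that version, with releasing guide sites around the whole module, and compare it alongside your current pair. Leave the nuclease and guides unchanged. Read luciferase two days after infiltration, express it as a ratio to the promoterless donor, and choose the best after three or more independent runs. There is too little evidence to promise that the right end wins at every gene, though it is the one I would choose without a screen.

Then revisit your plant count. You need ln(0.05)/ln(1−p) regenerants for a 95% chance of at least one event, so forty is enough only if the frequency p is a little over 7% or better. At 2%, you need about 150. Verify candidates by sequencing both junctions from outside the arms, then check insert integrity and inheritance.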